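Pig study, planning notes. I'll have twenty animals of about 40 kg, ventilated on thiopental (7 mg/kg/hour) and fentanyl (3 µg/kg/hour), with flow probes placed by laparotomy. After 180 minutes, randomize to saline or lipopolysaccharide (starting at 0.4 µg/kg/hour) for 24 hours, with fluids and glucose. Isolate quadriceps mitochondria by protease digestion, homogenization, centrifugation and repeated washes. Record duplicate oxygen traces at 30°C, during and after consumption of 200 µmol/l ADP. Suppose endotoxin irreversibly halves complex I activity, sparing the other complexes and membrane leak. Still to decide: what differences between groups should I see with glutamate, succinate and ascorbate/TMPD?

I'll trace the electrons first. Glutamate feeds complex I through NADH, succinate enters at complex II, and ascorbate/TMPD supplies complex IV through cytochrome c. Only glutamate needs the damaged step, and irreversible damage will survive isolation.

Could laparotomy and 27 hours of anaesthesia hide it? Both groups share them, so they would have to suppress respiration enough that complex I no longer mattered, which seems unlikely in supported animals' quadriceps. Thiopental can inhibit complex I, but reversibly, and repeated washes should remove most of it.

I also wonder about spare capacity. Complex I shares control of respiration with substrate supply and phosphorylation, so halving its activity may lower oxygen consumption by considerably less than half. Still, I would expect a loss that large to show under ADP stimulation.

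With glutamate, then, the endotoxin group should have slower state 3 respiration and take longer to consume the ADP. State 4, governed mainly by leak, should change little, so the respiratory control ratio should fall, with ADP/O roughly preserved. With succinate (plus the usual rotenone) and ascorbate/TMPD, I expect essentially no group difference in either state or in their ratio.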